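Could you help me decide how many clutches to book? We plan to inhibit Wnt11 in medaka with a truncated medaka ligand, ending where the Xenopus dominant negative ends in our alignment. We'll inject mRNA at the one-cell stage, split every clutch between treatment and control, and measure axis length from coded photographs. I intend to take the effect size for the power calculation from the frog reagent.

Variation between clutches is the familiar hazard, and splitting each one takes care of it.

Your calculation, though, assumes that matching a fragment's end also matches its potency. Homologous fragments needn't be equally effective, probably in part because some are less stable. Should your medaka fragment be a weak one, the frog effect size will leave you underpowered, and you could miss a real requirement for Wnt11. Only a pilot can tell whether it is.

Even a clean stop that keeps the conserved cysteine may suit one ortholog and not another. Ending 12 residues sooner makes human WNT11 a better inhibitor and frog Wnt11b a worse one. So first compare the aligned cut, one about 12 residues earlier and another neighbour at equal doses, with full-length ligand and the frog inhibitor as references. Measure abundance through a shared epitope against a loading control. Both excess and deficient Wnt11 can shorten an axis, so also test whether a little wild-type ligand rescues the defect, as it should for an inhibitor. Choose on those two results, and book clutches from that construct's own pilot effect.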